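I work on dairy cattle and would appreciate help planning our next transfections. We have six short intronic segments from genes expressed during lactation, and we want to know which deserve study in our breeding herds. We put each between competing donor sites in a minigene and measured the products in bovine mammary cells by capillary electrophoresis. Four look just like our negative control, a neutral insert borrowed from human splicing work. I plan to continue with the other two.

Keep all six for now. Those four are indistinguishable from one insert whose activity in your cells is unknown. It may have been called neutral because it lacks exonic enhancers and silencers, yet still contain an intronic regulatory element. Such elements tend to suppress the intron-proximal donor when placed between competing sites, so you could be discarding four working suppressors.

Spend most of the next round on establishing the baseline.

1. Obtain a catalog of conserved intronic motifs, or derive one from mammalian alignments that include cattle. Count words of five to seven bases in the 400 intronic bases on both sides of internal exons. Retain those conserved more often than others of the same size, with a chi-squared p below 0.001 after Bonferroni correction.
2. Design six to nine controls of your segments' length that are unrelated to one another. Check them and the borrowed insert against every member of each intronic family, and against exonic enhancers and silencers. Include the sequence created at the cloning junctions.
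3. Run the whole panel beside your segments in triplicate transfections of the mammary cells. This matters most, because a control can alter splicing without any recognizable motif.
4. Convert the peaks to molar amounts and work out distal / (distal + proximal). If a control has a motif and departs from the others in the expected direction, reclassify it and state why. Show unexplained departures too.
5. Compare each segment with the average of the controls left, using a t test at p below 0.01. Ask whether its effect exceeds the differences among those controls, as close replicates demonstrate only precision.
6. Give priority to segments that also pass against the most suppressive control left.

The expected direction rests on limited evidence from human cells and may differ in yours. Seeing where the borrowed insert falls within the panel will tell you its bias. Before starting herd work, confirm that promising segments affect splicing in their own genes.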